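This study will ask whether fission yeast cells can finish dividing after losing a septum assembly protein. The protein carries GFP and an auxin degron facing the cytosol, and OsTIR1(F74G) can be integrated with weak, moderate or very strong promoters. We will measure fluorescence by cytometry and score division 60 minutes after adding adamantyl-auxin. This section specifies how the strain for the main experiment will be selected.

We will not default to the strongest promoter. In budding yeast, moderate ADH1 expression suffices, while very strong TDH3 expression can increase basal degradation and leave more target. That optimum may not transfer, so we will compare all three promoters. Using signal F, untagged background B and tagged, receptor-free signal N, we will calculate basal loss as 1 − (F(0) − B)/(N − B) and fraction remaining as (F(60) − B)/(F(0) − B). Among strains with basal loss below our preset limit of 20%, we will select the one retaining least target.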